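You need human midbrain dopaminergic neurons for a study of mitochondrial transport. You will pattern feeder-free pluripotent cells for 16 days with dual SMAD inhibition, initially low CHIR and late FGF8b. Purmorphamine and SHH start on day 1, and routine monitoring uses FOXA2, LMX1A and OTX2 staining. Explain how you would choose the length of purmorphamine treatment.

The monitoring covers features that appear before the desired state is complete. These exaggerate success because they survive the failure of more demanding requirements, much as stored algae can keep a healthy fluorescence ratio without measurable photosynthetic electron flow. Here, all three stains could look excellent while EN1 remains low, and I might attribute transport measurements to the wrong kind of neuron.

I would therefore choose by EN1 co-expression, which longer purmorphamine treatment can increase even when the routine percentages have levelled off. My default would be 2 µM, with 100 ng/mL SHH, through day 16. I would test this against purmorphamine withdrawal on day 7 in three otherwise identical differentiations, selecting the higher EN1/LMX1A double-positive fraction that retains FOXA2 and OTX2.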